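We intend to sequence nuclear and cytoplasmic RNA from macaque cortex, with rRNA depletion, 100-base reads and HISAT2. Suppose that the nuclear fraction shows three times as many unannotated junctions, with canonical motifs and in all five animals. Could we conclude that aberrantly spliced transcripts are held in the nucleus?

Your fractions differ in their supply of repetitive sequence. A matcher allowed to bridge distances will sometimes bridge two near-twins just to improve its score, so the more repetitive input yields more false bridges.

Nuclear RNA is rich in introns, whose repeats HISAT2 can connect with invented splices. That could mimic retention. In human brain, intron-rich depleted libraries show five to eight times the suspect share of spliced alignments found in poly(A) libraries. I'd suspect the same direction in your fractions, though the size is unknown.

So you couldn't conclude that yet, as these artifacts can be canonical and appear in every animal. Run EASTR on each sample against the macaque genome, to flag junctions whose flanks resemble each other and have multiple genomic copies. Remove their alignments, report each fraction's flagged percentage and recount distinct junctions. Consider retention only for a nuclear excess that survives.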